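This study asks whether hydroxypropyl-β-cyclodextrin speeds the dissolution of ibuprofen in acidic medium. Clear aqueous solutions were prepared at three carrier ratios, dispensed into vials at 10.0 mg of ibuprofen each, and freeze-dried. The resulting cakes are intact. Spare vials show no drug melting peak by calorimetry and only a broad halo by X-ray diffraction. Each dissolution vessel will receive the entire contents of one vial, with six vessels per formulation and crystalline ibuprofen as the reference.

Release will be expressed against the dispensed dose of 10.0 mg. That choice would be unsafe for a low-melting or labile drug ground with its carrier at high energy. Collisions can then degrade the drug while leaving a solid that looks like a good complex, and intact content has to be established first.

Although ibuprofen melts at a low temperature, these samples were dried from a frozen solution and never ground. Ibuprofen is stable under that treatment, and using whole vials means that residual water cannot alter the dose. No adjustment for processing loss is planned.

At each sampling time, we will multiply concentration by vessel volume, add the drug withdrawn in earlier samples, and divide by 10.0 mg. The primary outcome will be the percentage dissolved at 15 minutes. Each formulation will be compared with the reference as a difference in means with a confidence interval. The thermal and diffraction findings will be reported as evidence of an amorphous product, without claiming that they prove inclusion.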